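A week after surgery, a zebrafish heart whose regeneration is blocked by a metalloproteinase inhibitor contains extra cells rich in smooth muscle actin. In a mammal these would suggest activated fibroblasts. In the fish they lack a fibroblast reporter, and their origin is uncertain.

A pink centre ordinarily shows that a legume's root nodule houses symbiotic bacteria. Chickpeas given the hormone cytokinin, however, can grow uninfected swellings that also turn pink, through an unidentified pigment. Scoring by colour overcounts infection.

The biology differs, but both signs lose their exclusiveness when circumstances change.

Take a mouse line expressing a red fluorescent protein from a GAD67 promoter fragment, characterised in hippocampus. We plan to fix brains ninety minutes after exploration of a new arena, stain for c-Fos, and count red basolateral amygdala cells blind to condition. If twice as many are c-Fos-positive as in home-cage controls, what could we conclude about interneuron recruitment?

We could say only that reporter-positive cells were recruited. Redness, like actin or pinkness, is being read in new surroundings. If principal neurons also express it, their response could supply the whole increase while interneurons remained unchanged.

This is only a suspicion for the red line, but it has a precedent. Despite its selectivity in cortex, a GAD65-EGFP line labels a basolateral amygdala population of which roughly one third appear to be principal neurons. That fraction cannot be transferred between lines.

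Validate the red reporter in amygdala sections from several mice, using CaMKII to reveal excitatory cells. In the experimental tissue, combine c-Fos detection with Slc17a7 and Gad1 in situ hybridisation, so that each red cell has an independent identity. Claim interneuron recruitment only if the increase holds among Gad1-positive, Slc17a7-negative cells.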